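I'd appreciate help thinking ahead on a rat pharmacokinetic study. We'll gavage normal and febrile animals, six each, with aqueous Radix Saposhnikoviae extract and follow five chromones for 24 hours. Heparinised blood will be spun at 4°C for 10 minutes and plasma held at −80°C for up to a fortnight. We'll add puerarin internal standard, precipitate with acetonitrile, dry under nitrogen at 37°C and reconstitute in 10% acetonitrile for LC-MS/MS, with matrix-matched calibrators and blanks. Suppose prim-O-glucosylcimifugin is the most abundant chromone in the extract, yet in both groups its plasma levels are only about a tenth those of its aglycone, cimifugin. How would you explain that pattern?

Let's draw the two molecules side by side. Prim-O-glucosylcimifugin is cimifugin with a glucose attached, which makes it larger, more polar and poorer at crossing the intestinal wall. After gavage, it meets intestinal and bacterial β-glucosidases that can remove that sugar. We therefore have two sources of plasma cimifugin: what was already in the extract, and what is released from the glucoside.

Could we instead be making the aglycone after drawing the blood? Even starting from equal concentrations, we would need roughly 80% of the glucoside to hydrolyse to reach one to ten. Rat plasma is rich in esterases, but these do not cleave an O-glucoside, and it has little relevant glucosidase activity. We spin cold, store at −80°C and precipitate the proteins before warming to 37°C, so conversion on that scale is implausible.

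We should also ask whether the instrument could create the pattern. The glucoside may ionise less efficiently or shed glucose in the source. Each compound's own matrix-matched curve accounts for its response, though, and any cimifugin ions made in the source appear at the glucoside's retention time. With the two peaks resolved, as we would expect on a reversed-phase column, neither effect gives us a tenfold reversal.

So we would read the pattern as real, most likely reflecting poor absorption of the intact glucoside together with presystemic conversion to the more readily absorbed cimifugin. The glucoside effectively acts as a prodrug, and seeing this in both groups tells us that fever is not required. A delayed or second cimifugin peak would fit bacterial release further down the gut. If we wanted to know how much comes from conversion rather than from preformed cimifugin, we would dose the purified compounds separately and compare molar exposures.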